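NMR titration is meant to measure how tightly molecules bind, by following a proton's signal as a partner is added. I read that, for weak binders, different protons on one molecule can give opposite rankings. Nobody knows why. What I take from this is that refitting one signal never tests the choice of signal.

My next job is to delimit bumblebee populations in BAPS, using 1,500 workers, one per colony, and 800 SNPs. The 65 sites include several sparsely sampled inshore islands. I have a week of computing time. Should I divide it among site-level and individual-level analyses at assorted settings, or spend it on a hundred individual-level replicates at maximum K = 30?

The hundred replicates would all rest on one choice, like refits of one proton, and would conceal its effect. Here, though, the mechanism is known: the maximum also governs how finely the search begins. With microsatellites, large samples can lose their small, barely differentiated clusters run after run. I suspect my SNPs could likewise fold the islands into the mainland.

I'll divide the week. Ten site-level runs at K = 30 will give me a log marginal likelihood to aim for, since each partition of sites also partitions the bees. Then I'll replicate individual-level searches at 100, 300, 500 and 800. I'll accept a plateau only at or above the site score, and keep the highest-scoring partition.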